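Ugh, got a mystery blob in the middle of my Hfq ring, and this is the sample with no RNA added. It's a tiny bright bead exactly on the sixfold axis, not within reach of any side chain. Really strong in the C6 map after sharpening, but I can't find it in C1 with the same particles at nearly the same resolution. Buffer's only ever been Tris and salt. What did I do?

You almost certainly did nothing wrong. That bead looks like a symmetry artifact. Away from the axis, C6 averages six different patches of noise, but on the axis it averages the same patch with itself, so the noise there stays relatively strong. Sharpening then turns it into a bright point.

A real feature that strong should still appear in C1 at nearly the same resolution, because something on the axis stays put whichever of the six equivalent orientations a particle is assigned. With nothing nearby to coordinate it, an ordered ion is unlikely too. Hfq does often carry host RNA, but that would lie against the protein, typically around the pore rim or on the distal face.

To close it out with the files you already have:

1. Open the unsharpened C6 map, where the bead should be much less impressive. If the protein also looks fragmented after sharpening, make the B factor less negative by 20 to 40 Å² or filter by local resolution.
2. Inspect the two C1 half maps, contoured so the surrounding protein matches the C6 map. No shared peak settles it for practical purposes. The C6 half maps are a weaker test, since both have had the same symmetry imposed.
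3. Leave the bead unmodeled, and check that automatic water or ion placement hasn't put anything there.

You can keep C6 for the final reconstruction as long as the protein agrees with C1. Don't erase the bead or mask it out. Deposit the C1 reconstruction as an additional map, and add a sentence to the methods saying that the axial peak appeared only with imposed symmetry. When you get to a sample with RNA, look at it in C1 first, since C6 can smear a single strand into a convincing ring.

There's no need for a new prep or a buffer change on account of this, so carry on building.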